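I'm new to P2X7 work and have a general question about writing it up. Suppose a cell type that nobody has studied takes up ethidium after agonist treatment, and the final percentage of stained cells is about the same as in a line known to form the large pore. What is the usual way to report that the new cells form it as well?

You need another experiment first. Ethidium is small, so cells with restricted permeability can reach the control's percentage yet shut out bigger dyes. Image ethidium and TO-PRO-3 uptake in parallel wells of both cell types for at least 20 minutes, including vehicle and selective antagonist conditions. Compare onset times, because final counts hide delays. Antagonist-sensitive entry of both dyes supports your claim. If yours admit just ethidium while the control admits both, report that no large pore was detected under those conditions, and try longer stimulation to check for slow entry.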